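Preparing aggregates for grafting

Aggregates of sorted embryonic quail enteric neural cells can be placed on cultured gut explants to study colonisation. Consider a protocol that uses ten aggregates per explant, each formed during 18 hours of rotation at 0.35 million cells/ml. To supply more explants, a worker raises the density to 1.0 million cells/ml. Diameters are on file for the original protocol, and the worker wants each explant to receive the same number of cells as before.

Ten aggregates will probably now deliver too few cells. Although growth is self-limiting, suspensions above roughly 0.5 million cells/ml tend to produce smaller, far more numerous aggregates. Measure at least 50 from the new culture. Assuming equal packing, the number to graft is 10 × mean(old diameter³)/mean(new diameter³). A hypothetical 15% reduction in diameter would require about sixteen. The size of the fall is not well established, so check it for each preparation. If aggregate size must also match, keep the original density and set up more cultures.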